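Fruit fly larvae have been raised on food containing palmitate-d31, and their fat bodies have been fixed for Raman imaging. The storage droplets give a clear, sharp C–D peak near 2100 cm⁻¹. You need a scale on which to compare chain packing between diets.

The usual first choice is palmitic acid-d31 blended with oleic acid, but ordered droplets can fail to match however you adjust the ratio. Fluid blends are too disordered, and palmitic-rich ones dry unevenly. Use dried phospholipid spots instead, at DOPC/DPPC-d62 ratios of 0–8. Interpolate their normalized C–D bands and fit each droplet, allowing for background and a linear baseline. The fitted ratio indexes order, with highly ordered droplets near zero. Flag peaks below pure DPPC-d62 as beyond the scale. The evidence is from fixed HeLa cells, so verify the match by overlaying larval spectra.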